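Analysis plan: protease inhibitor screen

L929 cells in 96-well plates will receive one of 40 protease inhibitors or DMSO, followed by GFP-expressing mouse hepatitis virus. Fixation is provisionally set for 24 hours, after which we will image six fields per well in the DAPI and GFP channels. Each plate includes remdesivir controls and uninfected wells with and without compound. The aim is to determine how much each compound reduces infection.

Syncytia will be detected from DAPI independently of GFP. This virus fuses and kills cells, and dying syncytia can lose fluorescence while still attached. Counting only green cells would label their nuclei uninfected. The error is probably greatest in DMSO wells, where infection is furthest advanced, so useful compounds could be missed.

1. A pilot time course with GFP, brightfield and Annexin V will locate the GFP peak, expected around 20–24 hours. Fixation will be moved to that time or just before it.
2. Nuclei will be segmented with size filters that retain large clumps.
3. GFP area will be measured above a threshold set from uninfected wells.
4. Closely spaced nuclei will be merged with SplitOrMergeObjects in CellProfiler, and clusters filtered by area or nuclear count. Cutoffs must recover hand-marked syncytia, including dark ones, and find almost none in equally dense uninfected wells.
5. Nuclei, GFP area and syncytium count will be reported separately per imaged area. Cluster area will accompany them, because counts can fall as syncytia merge.
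6. The combined score, subject to validation on our images, will be the fraction of nuclei in a GFP region or a syncytium, each counted once. If clustered nuclei are inseparable, DAPI area will be used throughout.
7. For each infection measure, percent inhibition will be 100 × (DMSO − treated) / (DMSO − uninfected), using same-plate control means.

The size of the bias is not established, so we will overlay the masks and record the share of syncytia lacking GFP in each condition. A hit must reduce both GFP area and syncytia while preserving cell number, a pattern we will confirm with remdesivir. Compound-only wells will reveal drug-induced clumping. Wells with few nuclei will be flagged for toxicity or detachment, since clustering cannot recover lost cells.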